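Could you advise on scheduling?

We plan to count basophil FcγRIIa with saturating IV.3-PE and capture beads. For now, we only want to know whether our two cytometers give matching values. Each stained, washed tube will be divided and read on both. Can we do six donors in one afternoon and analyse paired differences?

A saturating antibody on cells rich in its target's relative does make me pause, because weaker binding can add to the count. IV.3 can pick up basophils' abundant FcγRIIb in this way. To mislead you, though, the extra binding would have to differ between the things compared, or be reported as IIa. Both machines will see the same stained suspension, so whatever holds the PE is common to both.

Go ahead with your usual stain, read the halves side by side with their beads, and analyse the pairs. Pre-blocking every tube with unlabelled aglycosylated anti-IIb 2B6 is for later, when you report actual IIa counts. Labs differ on the cross-reaction, so check it on B cells then.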